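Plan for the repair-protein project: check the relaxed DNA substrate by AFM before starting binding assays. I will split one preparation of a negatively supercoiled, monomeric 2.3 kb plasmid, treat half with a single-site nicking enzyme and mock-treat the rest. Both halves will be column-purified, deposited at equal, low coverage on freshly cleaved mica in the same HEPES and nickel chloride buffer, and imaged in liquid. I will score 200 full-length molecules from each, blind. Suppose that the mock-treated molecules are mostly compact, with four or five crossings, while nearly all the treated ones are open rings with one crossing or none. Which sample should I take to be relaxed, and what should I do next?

A 2.3 kb plasmid contains about 220 helical turns. At a typical superhelical density near −0.05, it lacks roughly eleven turns, with the deficit shared between twist and writhe. Several crossings per molecule are therefore expected. One nick allows free rotation and removes that stress, leaving an open circle that may occasionally cross itself on landing.

Column purification removes the enzyme and reaction buffer but cannot reseal the nick, so supercoiling cannot return. Handling might nick some molecules, or recovery might slightly favour one form. However, both halves come from one preparation and undergo the same purification, and the mock remains mostly compact. Neither effect plausibly explains a nearly complete conversion.

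On mica, nickel ions anchor the DNA, and adsorption can alter the number of visible crossings. Four or five crossings should therefore not be read as the linking deficit. The comparison still holds, because the buffer and surface are matched. Nickel-induced compaction would affect both samples, and any surface effect strong enough to open supercoiled circles would also have opened the mock. Low coverage limits overlap between molecules, while imaging in liquid avoids drying distortions.

At scoring, the full-length criterion excludes fragments and dimers. It would not conceal double-strand cutting at the nicking site, since the resulting linear molecules would be full length with two visible ends. Tightly wound molecules could be harder to trace, but omitting them would chiefly understate compaction in the mock. Blind scoring of 200 molecules per sample is ample for so large a difference, whose direction matches the enzyme's known action.

Take the nicking-enzyme-treated sample as relaxed, with high confidence. Its open rings are the expected nicked circles, and the compact mock-treated molecules remain supercoiled. Proceed to the binding assays with the treated DNA as the relaxed substrate.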